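Does a blocker do only what its label says? Isradipine, sold to block L-type calcium channels, abolishes detectable calcium waves in the mouse kidney's urine-collecting funnel. Its relative nicardipine spares them at the same dose. One possible reason is that isradipine also shuts T-type channels, making its nominal target look more important.

The error can also run backwards. Aminooxyacetate is meant to stop an enzyme from making hydrogen sulfide, yet it can increase the gas that bacteria release. It probably inhibits related enzymes that consume sulfide. In both cases, two processes feed one reading, and the drug may reach both.

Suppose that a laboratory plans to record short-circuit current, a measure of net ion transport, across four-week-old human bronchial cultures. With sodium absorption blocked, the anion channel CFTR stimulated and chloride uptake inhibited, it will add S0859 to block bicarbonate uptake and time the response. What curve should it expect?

Like the waves and the gas, the current pools several processes, so a smooth fall is assured only if the others stay still. Analogy cannot give the direction, but these cultures happen to resemble the bacteria: expect a small rise before a modest decline. Fitted whole, that curve makes inhibition seem to start late.

The rise survives CFTR block and is inhibited by CaCCinh-A01, pointing tentatively to calcium-activated chloride channels. The laboratory should time it in CFTR-blocked cultures and fit only the decline that follows it. It could instead suppress it with CaCCinh-A01, after verifying that the rise disappears and CFTR current doesn't suffer. Subtracting the blocked trace is a third option, but only if that trace returns to baseline, since S0859 lowers current in some preparations even without CFTR.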